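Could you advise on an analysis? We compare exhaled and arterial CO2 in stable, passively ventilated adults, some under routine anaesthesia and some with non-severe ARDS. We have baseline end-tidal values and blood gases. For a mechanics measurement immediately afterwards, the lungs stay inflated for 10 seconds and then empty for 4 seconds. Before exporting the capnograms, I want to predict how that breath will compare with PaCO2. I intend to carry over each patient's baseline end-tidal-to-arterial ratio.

Predict PaCO2 plus 1–2 mm Hg in both groups, with an error standard deviation of about 3.

Carrying over the ratio treats the baseline gap as permanent dilution by dead space. Yet a 10-second inspiratory hold followed by a 4-second expiration removes essentially the whole average gap, even the larger one in ARDS. The likely explanation is that alveolar gas mixes and moves towards venous PCO2, collapsed regions reopen, and slow, CO2-rich regions finally reach the sensor. Your ratio could put the ARDS predictions 5 mm Hg or more too low.

When you export, take the value at the end of the first exhalation after release. Require a capnogram plateau, and reject breaths whose flow trace shows effort, since effort can lower the reading. Subtract PaCO2, then calculate the mean difference ±1.96 standard deviations, allowing for repeats within patients. Do likewise for ordinary breaths.

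Expect less bias in both groups, but less scatter only in ARDS. The ARDS evidence is thin and confined to COVID-19, so your own paired values are an important check.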